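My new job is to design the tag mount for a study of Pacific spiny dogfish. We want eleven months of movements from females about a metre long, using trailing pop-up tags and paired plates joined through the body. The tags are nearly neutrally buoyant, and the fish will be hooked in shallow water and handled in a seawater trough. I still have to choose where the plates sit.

Weighing the fish down is the obvious fear, but a tag that is almost weightless in water won't do that.

It will still have to be towed, though, so whatever I attach it to will be under tension for most of a year. A fine strand bearing on something soft can sink through it by degrees. A good hard tug on tagging day would tell me little about that.

My instinct would be to avoid the spine and use the muscle farther back. Yet in the closely related spurdog, wires there can migrate out after six or seven months, probably as a result of drag. I can't assume the same timetable for Pacific fish, but their build is similar enough for me to suspect it. I could lose the last four or five months, perhaps including a return migration.

So I'll borrow the spurdog placement, with the plates far enough forward for the front wire to cross the cartilage at the base of the first dorsal spine. As it is unproven in this species, I'll check recaptures for wire movement and early tags for attached plates. Before any fieldwork, I'll dissect a metre-long carcass to find the cartilage and measure its clearance from the vertebral column. If there is room, the front hollow needle will go across just where the spine starts, missing the hard part, and should meet more resistance than in muscle. The rear needle will run parallel through muscle, one hole spacing back, and I'll join the padded plates with 0.8 mm stainless wire.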